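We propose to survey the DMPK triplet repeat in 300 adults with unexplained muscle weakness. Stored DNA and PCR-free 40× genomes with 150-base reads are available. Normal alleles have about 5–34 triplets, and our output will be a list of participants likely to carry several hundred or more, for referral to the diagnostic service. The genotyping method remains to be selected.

Reviewer's comment. Readers may fear that amplification will lose the expanded alleles, but these libraries are PCR-free. I paused instead over normal alleles that occupy much of a read. Longer stretches are less often seen entire, which probably explains why exact short-read counts can fail even within the normal range at an Alu-embedded repeat.

That weakness matters when the answer rests on a few spanning reads. Your list requires only separating normal from hundreds of triplets. A 33 miscalled as 12 stays off it either way, while a large expansion produces many reads made wholly of repeat, which can be detected without spanning it.

Use the existing genomes. Run ExpansionHunter as usual, report the sizes as estimates, and refer the flagged participants as proposed.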